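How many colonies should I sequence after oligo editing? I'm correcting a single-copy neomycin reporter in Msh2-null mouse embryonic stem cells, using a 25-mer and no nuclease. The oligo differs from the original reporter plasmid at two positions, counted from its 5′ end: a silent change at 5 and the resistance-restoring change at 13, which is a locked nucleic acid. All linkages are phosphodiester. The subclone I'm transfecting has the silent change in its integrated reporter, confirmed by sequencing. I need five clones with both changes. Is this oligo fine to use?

Yes, use it as it is.

Designs like this cause trouble when the oligo has to deliver a new change in its 5′ arm. The first six to eight nucleotides are apparently cut away after annealing, so most resistant colonies receive only the central edit. In that case you would put three phosphorothioate linkages immediately 3′ of the outer change.

Your subclone, however, already has the silent change. The oligo differs from the plasmid at two positions, but from its actual target at only one. If the 5′ arm is trimmed, that stretch is copied from a chromosome that already carries the base you want. If the arm survives, it supplies the same base. Protecting it would add nothing to the fraction of clones with both changes.

Treat this as an ordinary single substitution. Transfect, include a no-oligo control to check for background resistance, and select in G418. Sequence five colonies plus a couple of spares across the whole target region, and expect essentially all correctly edited clones to carry both changes.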